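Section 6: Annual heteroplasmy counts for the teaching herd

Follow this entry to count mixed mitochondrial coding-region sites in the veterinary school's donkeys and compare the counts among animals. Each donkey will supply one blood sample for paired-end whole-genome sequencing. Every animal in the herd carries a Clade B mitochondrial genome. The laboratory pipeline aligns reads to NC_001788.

1. Align all samples to NC_001788 as usual. Donkey mixed-site counts are inflated when the reference comes from the other clade, but this reference and the whole herd are Clade B.
2. Remove duplicates and quality-failed reads, and keep properly paired primary alignments with mapping quality above 30, so that counts rest on independent, confidently placed reads.
3. Require base quality of at least 20 and depth of at least 5 to exclude weak evidence.
4. Count sites with minor-base frequency of at least 0.15, and compare the animals directly.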